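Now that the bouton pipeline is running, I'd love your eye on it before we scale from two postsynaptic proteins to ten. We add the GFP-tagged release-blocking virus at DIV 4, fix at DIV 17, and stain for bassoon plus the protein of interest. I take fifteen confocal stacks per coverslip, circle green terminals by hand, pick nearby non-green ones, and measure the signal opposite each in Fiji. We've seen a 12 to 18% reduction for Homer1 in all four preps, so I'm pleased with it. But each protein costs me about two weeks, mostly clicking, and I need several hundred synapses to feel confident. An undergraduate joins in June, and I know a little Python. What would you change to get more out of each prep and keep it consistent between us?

I'd automate the picking, which saves the clicking and removes selection bias between you.

1. Write a Fiji or Python script that segments all bassoon puncta, classifies them by GFP, and measures background-subtracted signal in masks expanded by about 200 nm. Never select on the postsynaptic channel.
2. Validate it against your four Homer1 preps, then freeze the settings. If thresholding struggles, try ilastik.
3. If your blocker is tetanus toxin, it can silence terminals without visible GFP, which would understate your Homer1 reduction and could hide smaller ones. Before scaling, stain for intact VAMP2. If non-green terminals match toxin-free cultures, take controls from within roughly 10 µm. Otherwise, use green terminals in sister cultures given reporter-only virus, keeping both infections sparse.
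4. If you have four channels, stain two targets per coverslip. Include a Homer1 coverslip in every prep as your benchmark.
5. Calculate one blocked/control ratio per protein per prep, since extra preps buy more confidence than extra synapses.

In June, both image the same coverslip with saved settings and compare ratios. Keep mask overlays for spot checks.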